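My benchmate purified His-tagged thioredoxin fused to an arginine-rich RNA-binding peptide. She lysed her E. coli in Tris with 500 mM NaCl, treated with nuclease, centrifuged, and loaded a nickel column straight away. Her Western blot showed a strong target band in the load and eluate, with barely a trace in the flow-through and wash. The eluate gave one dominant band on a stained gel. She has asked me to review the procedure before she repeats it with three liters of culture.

Keep loading the freshly clarified lysate directly, and increase the resin volume in proportion to the expected amount of target. Her procedure is sound.

A basic peptide does deserve a second look. Such fusions sometimes remain soluble but bind nickel poorly, perhaps because the His tag is hidden. The target then turns up in the flow-through and wash, and host proteins dominate the eluate. That is when incubating unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature, and eluting with the detergent present, is worth trying.

Her blot settles the matter. Almost nothing escaped the column, so the tag is accessible and there is no meaningful binding loss to recover. A warm night in detergent would add a removal step and an opportunity for proteolysis.

She should use the same buffers, wash until the absorbance returns to baseline, elute with imidazole, and dialyze the clean fractions into her assay buffer. Saving a sample of the larger run's flow-through will let her confirm that she has not overloaded the resin.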